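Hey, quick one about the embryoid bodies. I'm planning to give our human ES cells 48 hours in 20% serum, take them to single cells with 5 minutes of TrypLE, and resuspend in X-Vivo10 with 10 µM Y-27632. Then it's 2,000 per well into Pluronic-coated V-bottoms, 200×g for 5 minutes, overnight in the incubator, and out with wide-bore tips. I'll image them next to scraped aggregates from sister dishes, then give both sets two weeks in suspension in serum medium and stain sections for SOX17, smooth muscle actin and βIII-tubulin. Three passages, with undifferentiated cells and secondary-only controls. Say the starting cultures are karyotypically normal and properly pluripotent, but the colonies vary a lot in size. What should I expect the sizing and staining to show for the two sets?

The obvious expectation is that the spun aggregates will be much more uniform, and that both sets will make all three germ layers. Each well gets the same number of cells, so you should mostly get one compact, rounded aggregate per well, roughly 150–250 µm across depending on survival. Scraped pieces inherit the variation in your colonies, plus that from tearing, so they'll have a broad spread of sizes and shapes. Compare the coefficients of variation in diameter for each passage at the first imaging, because growth and fusion in suspension will blur the difference later.

What could undo this is if dissociation and spinning cost the cells their ability to form some lineages. That would take lasting damage to most of the survivors, and these treatments are too mild. Five minutes of TrypLE and 200×g are ordinary passaging conditions, and the spin simply collects the cells so that they can adhere. The real hazard for single human ES cells is apoptosis, which the Y-27632 and rapid return of cell contact both limit. Losing some cells would give you smaller aggregates with a little debris, while leaving the rest able to differentiate. The 48 hours in serum will start them differentiating, but is too brief to commit the whole population to one fate.

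After two weeks, expect both sets to contain patches of nuclear SOX17 for endoderm, smooth muscle actin-positive cells for mesoderm, and βIII-tubulin-positive cells with processes for neural ectoderm. Proportions may differ between sets, and individual sections may miss a lineage, so look through several aggregates per passage. Undifferentiated cells should be largely negative, and the secondary-only controls should show just background.

So the straightforward reading holds: you'll get a much tighter size distribution from the V-bottoms, with all three markers present in both sets.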